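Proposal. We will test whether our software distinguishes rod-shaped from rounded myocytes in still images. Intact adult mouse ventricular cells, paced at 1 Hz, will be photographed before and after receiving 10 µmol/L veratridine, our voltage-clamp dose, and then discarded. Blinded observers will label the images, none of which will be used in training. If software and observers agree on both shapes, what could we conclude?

Review. Overfitting would be the standard criticism, but the test images are excluded from training.

I also considered the transfer of a dose from a constrained assay to a freely working cell, where small effects can mount with every cycle. Probably through such sodium and calcium accumulation, about 20 nmol/L can elicit unpaced transients in these myocytes, while higher doses cause irreversible overload. A rescue experiment would therefore need a nanomolar titration against event counts.

Overload is likely here too, but it spoils an answer only when cells must keep working or recover. These need only be photographed. The first images supply rods, and hypercontracture supplies rounded cells, each judged by its actual appearance. Agreement would show that the software separates the two shapes under these imaging conditions. Proceed with 10 µmol/L.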